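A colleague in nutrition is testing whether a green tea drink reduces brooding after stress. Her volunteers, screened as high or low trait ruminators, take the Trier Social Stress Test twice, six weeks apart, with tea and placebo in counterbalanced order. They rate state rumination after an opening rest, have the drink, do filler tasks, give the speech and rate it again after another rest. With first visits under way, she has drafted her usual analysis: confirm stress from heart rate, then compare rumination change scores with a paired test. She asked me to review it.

The draft assumes that both speeches will produce rumination for the tea to reduce. On a repeat, however, reliable increases over an opening baseline can shrink from around two in five high ruminators to almost none. Heart rate, felt stress and negative affect may rise anyway, so her check would miss this.

Her baseline is also early. Roughly a third of high ruminators may finish the second visit reliably below it, but scores can slide before the speech begins, concealing a later rise. I recommended these changes.

1. Add a rumination rating immediately before the stressor in all remaining sessions. Keep the opening rating and match the two rests, since the added rating does not follow rest.

2. Prespecify tea versus placebo at the first visit, between groups, and recalculate power. Any crossover simulation should include zero and negative second-visit changes.

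3. Check the induction against both baselines, by visit and trait group. Calculate each person's reliable change index, (post − pre) / (SD × √(2 × (1 − r))), using the baseline standard deviation and scale reliability, with one denominator across visits. Count values above 1.96, below −1.96 and in between separately. Error alone puts about 2.5% in each tail.

4. Compare baselines between visits, because a higher second baseline would suggest anticipation.

5. Plot raw scores by visit and include drink order in the model. A tea effect that changes sign with order points to a visit effect.

If second-visit increases are near chance and the mean does not rise against either baseline, that visit says little about prevention, however well she counterbalanced.

These expectations rest on one laboratory's brain stimulation work in healthy, mostly young women, and the early slide is unconfirmed for second visits alone. Her added rating will show whether it happens here.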